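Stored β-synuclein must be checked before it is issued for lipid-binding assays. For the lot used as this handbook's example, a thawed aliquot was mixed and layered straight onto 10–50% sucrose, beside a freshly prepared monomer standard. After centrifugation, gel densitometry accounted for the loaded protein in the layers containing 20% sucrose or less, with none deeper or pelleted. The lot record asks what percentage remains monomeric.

Reading composition straight from a gradient can overcount fibrils when dense oligomers join them at the bottom, and such samples need their fibrils pelleted in plain buffer first. This lot has no bottom material, so the direct reading holds.

1. Multiply each fraction's concentration by its volume, because percentages require amounts.
2. Mark the fractions occupied by the standard, since these define monomer.
3. Express their protein as a percentage of all protein recovered to obtain the monomer figure.
4. Enter the remainder as light oligomer, because nothing traveled as far as fibrils would.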